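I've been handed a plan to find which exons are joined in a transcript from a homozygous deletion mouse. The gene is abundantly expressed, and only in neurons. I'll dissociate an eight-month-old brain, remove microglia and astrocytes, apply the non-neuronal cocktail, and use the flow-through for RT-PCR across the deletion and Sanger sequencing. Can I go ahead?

This fraction is collected by default, so anything the antibodies label weakly comes along. In adult brain that can mean plenty of endothelial cells or oligodendrocytes, though labs differ and some reach 90% purity. Such passengers mislead by contributing their own transcripts or diluting the neuronal ones.

For an expression comparison, I'd therefore check markers and yield first. Persistent endothelium would call for 10 µL of CD31 MicroBeads with the anti-biotin beads, and oligodendrocytes for a trial of prior anti-O4 depletion.

Could either alter my answer, though? They don't express this gene, so they can't contribute a rival splice form. They may dilute my template, but it's abundant, and I'm reading its sequence without measuring its level. The junction will read the same in a half-pure fraction as in a pure one. I'll use the ordinary cocktail and proceed to the PCR.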